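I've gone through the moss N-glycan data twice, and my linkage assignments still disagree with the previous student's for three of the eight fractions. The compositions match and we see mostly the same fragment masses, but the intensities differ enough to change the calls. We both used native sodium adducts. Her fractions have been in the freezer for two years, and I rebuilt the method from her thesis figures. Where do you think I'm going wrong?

You may not be going wrong at all. My best bet is a difference in fragmentation conditions or route, since thesis figures rarely capture all the settings that determine intensities. I'd consider these causes in order:

1. Your acquisition may differ. Get her raw files, which usually store the method, and match the precursor path, collision energy, activation q and time, isolation width and ion target. Average enough scans to get stable ratios. Cleavage order can matter: the branching mannose carrying only its 6-arm loses mainly 60 Da when the core GlcNAcs come off last, but 90 can lead when the 3-arm comes off last, mimicking a 3-linkage. Try both orders.

2. You may be sampling different isomer mixtures. Small shifts in collection or averaging windows change intensities without changing masses. Rerun the three fractions on graphitized carbon and compare spectra across each peak, remembering that unreduced glycans can give two anomer peaks.

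3. The calls may be borderline, or hers may be wrong. Apply the same criteria to both raw datasets, ideally with a colleague reading them blind. For a 3-linkage, require a 90 Da loss at least five times each of the 60 and 120 losses.

Storage is less likely, as neutral glycans generally keep well frozen.

The quickest test is to run her three fractions, any you've prepared yourself and a known standard in one session, using both methods. If her settings restore her pattern, it's acquisition, and the standard shows which calls to trust. If the preparations differ under identical settings, it's the material.

If the calls remain ambiguous, use linkage-specific exoglycosidases or methylation analysis by GC-MS, and report those linkages as unresolved until then.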